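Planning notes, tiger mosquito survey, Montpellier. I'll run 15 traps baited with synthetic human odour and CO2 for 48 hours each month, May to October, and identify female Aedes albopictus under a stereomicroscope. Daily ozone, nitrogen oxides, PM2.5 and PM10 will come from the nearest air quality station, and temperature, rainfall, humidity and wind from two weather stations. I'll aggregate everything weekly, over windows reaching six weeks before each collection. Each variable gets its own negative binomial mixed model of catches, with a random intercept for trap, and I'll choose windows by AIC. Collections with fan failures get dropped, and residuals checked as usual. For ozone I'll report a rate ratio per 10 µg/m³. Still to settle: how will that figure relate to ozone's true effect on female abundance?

Let's follow one female. As a larva, she sits in a container whose temperature sets her pace, taking roughly three weeks to develop in May and nearer ten days in midsummer. Water largely shields her from ozone. Once she emerges, warmth shortens her egg cycle and sends her seeking hosts, and our traps, more often. Meanwhile, the same hot, sunny weeks generate ozone overhead.

If we model ozone alone, it takes credit for that warmth and seasonal growth. Suppose, roughly, that catches triple while ozone rises by 20 µg/m³. We get a rate ratio near 1.7 per 10 µg/m³ even if she never notices ozone. Any real harm to her at ambient levels is probably much smaller. Our trap intercept cannot remove this, because all 15 traps share essentially six exposure histories, and AIC will favour whichever window best mimics the season.

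We should therefore expect a ratio biased upward, probably above one even if ozone is harmless or mildly harmful, and report it only as an unadjusted association. Six dates cannot reliably separate ozone from weather. For that, we need frequent collections over several seasons, with ozone, temperature, rainfall and season modelled together and a random effect for collection date.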